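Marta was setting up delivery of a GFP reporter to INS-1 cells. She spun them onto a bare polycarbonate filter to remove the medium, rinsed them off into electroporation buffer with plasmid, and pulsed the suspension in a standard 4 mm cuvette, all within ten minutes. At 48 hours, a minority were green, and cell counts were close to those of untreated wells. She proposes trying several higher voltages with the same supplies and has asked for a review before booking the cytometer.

Marta's proposal is sound, and she can keep her filters.

Bare polycarbonate is a real obstacle when freshly spun cells are pulsed while sitting on its nanopores. Delivery in that arrangement probably depends on the cells adhering quickly enough to seal over the openings, and an alumina coating helps greatly. Marta's cells have left the filter before any voltage is applied. They are suspended between cuvette electrodes with DNA all around them, so there is no seal to form. Coating her filter would do nothing for entry and might make the cells harder to recover.

Modest expression with little cell loss is a normal reason to try a stronger field. She should proceed in this order.

1. She should prepare one well-mixed suspension, count it after recovery from the filter, and divide it equally among cuvettes.
2. She should fix the buffer, volume, temperature, DNA concentration and pulse duration, since each can alter the outcome.
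3. She should repeat the original voltage and add several small increments within the instrument's guidance. Field strength is voltage divided by gap, so each additional 20 V adds 50 V/cm in her cuvettes.
4. She should pair each setting with a cuvette lacking plasmid and keep one sample untreated. These controls distinguish pulse damage from harm associated with DNA.
5. She should move the cells promptly into warm medium, plating the same number per well.
6. At 48 hours, she should multiply the GFP-positive fraction of live cells by the absolute live count. A percentage alone can look excellent after most cells have died and washed away.

The setting with the best yield of living, expressing cells should be repeated with independent cultures and then adopted. If survival falls before expression improves, pulse duration and DNA concentration are the next things to vary.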